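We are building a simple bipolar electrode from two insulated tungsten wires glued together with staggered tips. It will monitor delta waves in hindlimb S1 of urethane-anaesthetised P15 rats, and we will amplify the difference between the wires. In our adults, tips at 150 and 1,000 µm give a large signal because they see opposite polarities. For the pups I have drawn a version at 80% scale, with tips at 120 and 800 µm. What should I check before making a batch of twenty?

Lengthen the stagger before you build any. Your 800 µm tip would sit where pup delta waves almost vanish, leaving mainly the upper wire's signal.

At P15 the layers have nearly their adult thickness, but middle-layer excitation is immature. Layer VI drives the waves, and return currents make the upper layers positive. The reversal therefore lies around 750–900 µm, in layers IV–V, compared with 400 µm in adults. Even your unscaled 1,000 µm tip could be nearly flat.

1. Make prototypes with tips at about 200 and 1,500–1,600 µm below the pia. These are anatomical estimates for layers II and VI.
2. Before fixing that spacing, profile several pups with a linear probe spanning the cortex, referenced to a neck wire.
3. Calculate mean squared voltage at 0.5–3 Hz by depth, and confirm opposite signs across the trough. Place your tips well outside the range of trough depths, which matters because the published numbers rest on few animals.
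4. Test each prototype wire against the neck reference before subtracting them.

Expect much smaller signals than in adults, even with good placement.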